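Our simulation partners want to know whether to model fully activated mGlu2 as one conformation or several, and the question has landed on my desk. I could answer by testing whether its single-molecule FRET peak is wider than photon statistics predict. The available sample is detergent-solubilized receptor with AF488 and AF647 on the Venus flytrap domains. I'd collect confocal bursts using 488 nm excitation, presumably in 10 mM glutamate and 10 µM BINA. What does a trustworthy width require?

It requires bursts well above background, so my BINA dose has to come down to 1 µM. Adding BINA makes these samples fluoresce more under 488 nm light. I'm relying on practical experience here, with no measured effect size, but I'll design around it. Background photons add scatter to each burst's efficiency even after I subtract their mean. I could mistake that scatter for extra conformations and send our partners after states that don't exist.

Would less modulator create a mixture of its own by leaving activation incomplete? With glutamate saturating, 1 µM still promotes full domain reorientation, and it gives workable histograms. Any later request for 10 µM should go to a Cy3B or AF546 sensor at 535 nm, with the dose difference stated.

For the width test, I'll simulate a single-state peak using my actual burst sizes and background rates, then compare it with the observed distribution. I'll collect those bursts in 10 mM glutamate and 1 µM BINA and base my recommendation on that dataset.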